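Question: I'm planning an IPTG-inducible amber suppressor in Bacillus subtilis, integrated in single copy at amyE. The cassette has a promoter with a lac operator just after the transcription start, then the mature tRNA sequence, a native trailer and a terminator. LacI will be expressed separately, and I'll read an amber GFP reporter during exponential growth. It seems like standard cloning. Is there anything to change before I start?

Best answer: Look at which of your parts end up in the RNA. A repressor site placed after the start gets transcribed, giving the product a front end that it never has in nature. For RNAs that must be cut to an exact size, this makes function depend on how the host handles an unfamiliar precursor.

Your suppressor will carry the lac operator, with RNase P expected to remove it. In E. coli, a lactate promoter's transcribed operator can abolish a leucine suppressor's activity, and a hammerhead ribozyme cleaving immediately before the tRNA restores it. That evidence covers just one promoter and one tRNA, and the cause is unknown, so for Bacillus it is only a suspicion. If it applies, GFP will stay near background regardless of IPTG, and you may wrongly blame the single copy.

I'd build a second version alongside yours. Leave the operator alone and insert a hammerhead between it and the tRNA, with the ribozyme's 5′ arm complementary to the tRNA's first several bases. The cut must fall right before the first tRNA nucleotide, so keep cloning sites out of that junction. Don't assume that a native leader would do the same job, as that alternative is untested.

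Assay both versions with and without IPTG, using a constitutive suppressor to validate the reporter. If they induce equally well, keep the simpler one. If only the ribozyme version works, use it, and test a catalytically dead copy, which should lose the benefit if cleavage is responsible.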